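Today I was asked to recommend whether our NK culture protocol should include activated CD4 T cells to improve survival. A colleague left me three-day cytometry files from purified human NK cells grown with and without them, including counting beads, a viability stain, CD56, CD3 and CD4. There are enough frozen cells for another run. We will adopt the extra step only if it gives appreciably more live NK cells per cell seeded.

Most people would count CD56-positive events lacking CD3 and CD4, then scale by the beads. If I do that, I might reject a useful protocol. NK cells can take CD3 from activated neighbours and show faint CD4, so a third or more could vanish from my count while remaining alive in the well. Counting everything with CD56 will not settle it, because some T cells express that too.

I will rerun with the NK cells tagged in advance. Once purity is confirmed, they get 5 µM CFSE for 10–15 minutes at room temperature, followed by quenching and washing, and then go into both conditions. After dispersing conjugates with EDTA, I will count live CFSE-positive singlets, confirm CD56, and retain those with CD3 or dim CD4. Recovery is that bead-corrected count divided by the number seeded.

Unlabelled NK cells will tell me whether CFSE affects survival. T-only wells will show whether dividing NK cells are fading into background. Since the expected loss rests on little evidence, I will calculate recovery with both gates for each donor and base my recommendation on the dye.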